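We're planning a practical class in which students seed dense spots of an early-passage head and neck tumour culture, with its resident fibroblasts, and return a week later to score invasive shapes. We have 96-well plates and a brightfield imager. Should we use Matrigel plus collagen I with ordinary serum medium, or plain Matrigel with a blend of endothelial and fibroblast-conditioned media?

Consider what the cells can do to their footing during that unattended week. A tight group of cells that pull on fibres can crumple a soft gel, and any pattern they have made goes with it.

In your first option the fibroblasts, probably roused by the collagen, would be expected to do this at around day five. Students arriving on day seven could find contracted lumps and decide that the tumour hardly invades.

Take the second option, because collagen can destroy these gels before they are scored. Use pure Matrigel at 4 mg/mL and spot 5,000 cells on its surface, which favours complex shapes. Let the feed provide the invasion, with one part complete Endothelial Cell Growth Medium 2 to one part fibroblast-conditioned medium. Rehearse the full week once with your isolate to confirm that the gel stays in place.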